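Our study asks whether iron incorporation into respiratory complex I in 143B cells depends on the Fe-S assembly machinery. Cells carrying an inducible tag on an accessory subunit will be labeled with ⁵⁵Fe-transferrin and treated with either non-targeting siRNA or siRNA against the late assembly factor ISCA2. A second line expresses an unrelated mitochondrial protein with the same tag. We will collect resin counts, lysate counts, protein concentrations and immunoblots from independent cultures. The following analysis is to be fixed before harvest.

We will use the conventional comparison, in which fewer counts after assembly-factor depletion indicate dependence on that factor. Such comparisons can fail when a core factor such as ISCU2 is removed. Cells then accumulate mitochondrial iron, which can contaminate the resin and mask cluster loss, making depletion of the ligating subunits the better test. Our target, ISCA2, acts late in the pathway, and its depletion avoids that overload. The design therefore needs no change.

1. We will transfect both lines on days zero and three, begin labeling on day three, induce the tagged proteins on day four, and harvest on day six. All samples will be purified and washed identically.
2. We will confirm ISCA2 depletion by immunoblot.
3. We will calculate lysate ⁵⁵Fe per milligram of protein. Findings on iron carryover differ among laboratories, so we will verify that this value and the control-resin counts are comparable between treatments.
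4. We will divide resin counts by input protein and subtract the value for the unrelated tagged protein to obtain specific binding. The non-targeting sample must clearly exceed background.
5. For each independent experiment, we will divide specific binding after ISCA2 depletion by specific binding after non-targeting treatment. We will report every ratio, along with the mean and its confidence interval.
6. We will blot inputs and purified material for the bait and partner subunits to see whether less intact complex was recovered.

A ratio reproducibly below one will be read as showing that the iron recovered with complex I depends on ISCA2. If partners decline too, we will state that reduced assembly or stability may contribute. We will not infer cluster type from the decrease, because a complex can depend on a late factor indirectly, and assigning type takes structural or spectroscopic evidence.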